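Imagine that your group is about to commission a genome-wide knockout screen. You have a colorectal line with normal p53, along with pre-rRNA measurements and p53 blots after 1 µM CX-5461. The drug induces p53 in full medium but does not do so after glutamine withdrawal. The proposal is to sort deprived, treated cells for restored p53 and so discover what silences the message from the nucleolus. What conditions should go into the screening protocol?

Establish a dose that lowers pre-rRNA in the glutamine-free medium before you commit to any screen. Your proposal assumes that the nucleolus is sending a message. Yet without glutamine, 1 µM can leave pre-rRNA essentially untouched. The cells go on making uL5 and uL18, but the precursor loss that would free them to inhibit MDM2 never happens. You could spend months hunting a downstream silencer that does not exist.

So look at your RNA data, comparing deprived drug wells with deprived vehicle wells. Then precondition fresh cultures for 16 hours in each medium and treat for 8 hours with vehicle, 1 µM, 10 µM and some doses between. Read both pre-rRNA and p53.

If both responses return, as they can near 10 µM, take the lowest dose that achieves this and rethink the screen around drug resistance, whose cause remains open. Check γH2AX and uL5/uL18 knockdown too, because topoisomerase II effects can also raise p53. If neither returns, you still lack an effective treatment. Only if pre-rRNA falls alone do you have grounds for the screen you proposed.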